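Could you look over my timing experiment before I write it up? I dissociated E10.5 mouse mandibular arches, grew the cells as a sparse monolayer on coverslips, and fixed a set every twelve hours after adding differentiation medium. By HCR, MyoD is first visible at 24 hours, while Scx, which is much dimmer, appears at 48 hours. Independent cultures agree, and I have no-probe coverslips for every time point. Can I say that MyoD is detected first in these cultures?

Yes, you can read the order from the coverslips you have.

A dim gene appearing late deserves suspicion when dense facial mesenchyme has been fixed and stained in one piece. Such whole mounts can miss early expression, possibly because probes reach the interior poorly, and onset then needs to be called on fresh-frozen sections. Your cells grew as a sparse monolayer. They were directly exposed to fixative, probes and hairpins, with no overlying tissue to image through, so sectioning would gain you nothing.

Finish the analysis in the ordinary way:

1. Image all time points with the same confocal settings, choosing fields from the nuclear stain.
2. Set a threshold for each channel using the matching no-probe coverslips.
3. Count the fraction of positive cells, treating each independent culture as one replicate.
4. Take the first time point consistently above background as that gene's earliest detection.

If the counts match what you saw, report MyoD at 24 hours and Scx at 48 hours, and state the twelve-hour sampling interval. Keep the claim to detection under these culture conditions.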